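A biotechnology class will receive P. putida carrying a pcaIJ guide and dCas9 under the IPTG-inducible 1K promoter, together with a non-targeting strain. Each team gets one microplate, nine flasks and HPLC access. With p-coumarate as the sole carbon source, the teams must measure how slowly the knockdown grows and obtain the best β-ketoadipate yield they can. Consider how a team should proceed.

Question 1. The usual approach is to add inducer at inoculation, which sacrifices product here. What should replace it, and what difference will that make?

Answer. The team should induce in early exponential phase. Flasks treated this way make less biomass and more β-ketoadipate, and the minimum growth rate in microplates falls to a little over half of that seen with immediate induction.

Question 2. What is the full procedure?

Answer. First, prepare IPTG-free medium with 20 mM p-coumarate for the plate and 40 mM for the flasks. Inoculate three groups in triplicate: knockdown to be induced, knockdown to stay uninduced, and non-targeting cells to be induced.

Next, watch for growth. The signal is an OD600 reading near 0.05 in wells, at roughly 8–9 hours, or an increase from 0.10 to 0.12 in flasks, at roughly 14 hours. At that signal, whatever the clock says, add IPTG to 0.25 mM.

Continue reading the plate for about seven hours, or just over three doublings, before assessing it. Calculate the slope of ln(OD) against time in short moving windows and compare groups at similar densities. Final OD is uninformative, since the wells converge with either timing.

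Finally, confirm by HPLC that the flasks have consumed their substrate, and divide product formed by p-coumarate used.

Question 3. What may the team claim, and what should it recommend?

Answer. It may report its rates and yields, but it cannot infer stronger repression from a lower minimum. By that stage, cells could be short of carbon or oxygen, or affected by acid. The suggestion that inducing during lag selects weakly repressed, low-producing cells remains a hypothesis. Nor is the advantage established for other genes, species or fed-batch culture. For this strain in batch flasks, the yield improves whichever explanation is right, so the team should recommend adding IPTG as growth begins.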